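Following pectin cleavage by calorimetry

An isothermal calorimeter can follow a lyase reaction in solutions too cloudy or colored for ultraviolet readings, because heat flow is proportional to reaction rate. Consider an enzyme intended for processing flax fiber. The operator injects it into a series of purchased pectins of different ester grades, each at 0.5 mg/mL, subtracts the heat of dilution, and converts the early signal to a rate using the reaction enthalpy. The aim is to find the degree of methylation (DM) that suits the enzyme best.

The customary treatment is to plot rate against labeled DM, but this credits methylation with every difference between the products. Commercial pectins also differ in chain length, which can predict activity more strongly than DM does. Moreover, methylation can move Km tenfold while moving Vmax much less, so a preference at one concentration may vanish or reverse at another. Changing the detector removes neither problem.

1. Assemble about fifteen pectins, including polygalacturonic acid and different products of similar DM. Leave out rhamnogalacturonans, which have another backbone.

2. Determine apparent number-average molecular weight (Mn) by size-exclusion chromatography against pullulan, noting broad or low-mass peaks.

3. Assay galacturonic acid (GalA) colorimetrically. Saponify, measure methanol and acetate, and express each as a molar percentage of GalA to obtain DM and degree of acetylation (DA).

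4. Collect initial rates under uniform conditions, such as 0.5 mg/mL, pH 8 and 1 mM calcium.

5. Convert each predictor to z = (value − mean)/SD and fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square permits an intermediate optimum. Compare the size and methylation effects. If substrates are scarce, drop DA first, especially when it is below about 4%.

6. Confirm that DM and Mn are not strongly correlated, and repeat the fit with each pectin withheld. Repeat injections are not extra substrates. With only a handful of products, compare those of similar size instead.

7. Take three similarly long pectins near 0, 55 and 80% DM, measure rates over 0.01–2 mg/mL, and fit v = Vmax·S/(Km + S). Compare Km and Vmax/Km, or only the initial slope if saturation is not approached. Declining rates in concentrated solutions may reflect thickening by calcium.

8. Plot rate against measured DM, showing each Mn and the substrate concentration. Accept a preference that survives size adjustment and agrees with the kinetics.

The link with size is correlational and some lyases lack it, so estimate it for each enzyme. Matching size profiles need no adjustment. The procedure does not reveal how methyl groups are arranged along the chain.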